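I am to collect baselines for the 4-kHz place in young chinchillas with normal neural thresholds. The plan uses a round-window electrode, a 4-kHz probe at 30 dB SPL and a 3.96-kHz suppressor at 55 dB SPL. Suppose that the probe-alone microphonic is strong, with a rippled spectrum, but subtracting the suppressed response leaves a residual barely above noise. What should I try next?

I would be judging a whole population by its total. A weak total can hide strong responses if the members behave differently. In search experiments, hiding a demonstration leads a minority of people to copy every move, for unknown reasons, and the group average passes off this sharp change as general forgetting.

My population could be worse, since its members can oppose each other. This suppressor picks out the probe's traveling-wave peak, where phase turns so quickly that neighboring currents mostly cancel. A residual about 18 dB below the probe-alone signal is normal there, so I might reject perfectly good ears. The ripples promise nothing more, because a component that small can make 2-dB ripples.

I can't inspect cells individually, but I can choose a group that acts together. A suppressor near 8.4 kHz should leave a residual only about 8 dB down, although I would then be testing the 8.4-kHz place. To keep my target, I'll set the suppressor to 4 kHz and lower the probe to about 1.9 kHz, at the same levels. With a probe that low, I'll look for steep phase slopes suggesting neural contamination, and accept only baselines at least 6 dB above noise.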